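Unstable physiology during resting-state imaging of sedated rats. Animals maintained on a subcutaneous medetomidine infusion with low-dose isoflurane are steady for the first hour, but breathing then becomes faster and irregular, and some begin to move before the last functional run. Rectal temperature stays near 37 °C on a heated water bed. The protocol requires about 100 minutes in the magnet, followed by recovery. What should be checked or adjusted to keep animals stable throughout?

The likeliest cause is lightening sedation, since medetomidine can lose effect at a constant infusion rate. A typical regimen is a 0.05 mg/kg bolus followed by 0.1 mg/kg/h, with about 0.5% isoflurane. Halve those doses for dexmedetomidine. With veterinary and protocol approval, pilot a step up in infusion at 40 to 45 minutes, for example to 0.15 to 0.2 mg/kg/h, because subcutaneous changes act slowly. Alternatively, raise isoflurane by about 0.25 percentage points, staying below roughly 1% to preserve connectivity.

First rule out failing delivery, which shows up as the bolus wears off. Check the dilution, delivered volume, line kinks, wet fur at the cannula and vaporiser level. Prime the whole line beforehand. If absorption remains inconsistent, use a tail vein.

Next consider airway obstruction, CO2 buildup or discomfort from ear bars or a full bladder, since medetomidine causes marked diuresis. A rising heart rate with normal oxygen saturation suggests arousal, whereas falling saturation or laboured breathing calls for checking neck position, nose cone and gas flow. A 100-minute bench run is the quickest way to distinguish these.

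Use the same dosing schedule in every animal, and move functional runs ahead of anatomical scans once physiology settles. Afterwards, reverse with atipamezole, give warmed saline and maintain heating until the animal is walking.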